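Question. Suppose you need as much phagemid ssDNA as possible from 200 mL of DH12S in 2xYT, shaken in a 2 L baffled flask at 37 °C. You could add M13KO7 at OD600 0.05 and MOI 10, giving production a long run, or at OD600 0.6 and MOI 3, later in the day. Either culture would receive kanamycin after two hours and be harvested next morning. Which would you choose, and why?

Model answer. Aeration is the obvious concern for the denser culture, but a baffled flask filled to a tenth of its volume provides for that.

The real difference is that the first option starts production in a small population and trusts its offspring to carry on. Wherever output weakens over generations, the number of founders matters more than the final head count. That may happen after helper infection, though the mechanism is unproven. The early culture has one twelfth as many cells to infect, and its higher MOI cannot create more. It could finish just as turbid yet give several-fold less ssDNA, and the phagemid might wrongly be blamed.

I would choose the second option, because in this system yield can follow the number of cells initially infected, levelling off near OD600 0.6. The helper required is 3 × 0.6 × 8 × 10⁸ × 200, or about 3 × 10¹¹ pfu, and more gains nothing once nearly every cell is infected. I would not dilute afterwards, as that can abolish the yield. Since not every lab sees the effect, I would first infect small cultures at both densities with the same MOI, and compare particles from equal volumes on an agarose gel.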